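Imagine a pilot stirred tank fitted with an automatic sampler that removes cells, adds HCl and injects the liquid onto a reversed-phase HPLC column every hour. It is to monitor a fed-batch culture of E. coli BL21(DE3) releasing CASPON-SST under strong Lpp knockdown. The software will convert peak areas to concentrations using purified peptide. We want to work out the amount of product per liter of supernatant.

The displayed value equals true titer multiplied by recovery. With acid treatment of these cultures, recovery is often near zero, and spiked standard cannot measure it for cell-made peptide.

An SDS-PAGE band from untreated supernatant avoids that loss, so its mass equals titer multiplied by volume loaded. Draw samples manually, pellet the cells, and heat unacidified, unfiltered supernatant in SDS buffer. Quantify the intact band against purified standards within their linear range, then divide micrograms by original supernatant microliters to get g/L. Report that value until the automatic readings match it on real reactor samples.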